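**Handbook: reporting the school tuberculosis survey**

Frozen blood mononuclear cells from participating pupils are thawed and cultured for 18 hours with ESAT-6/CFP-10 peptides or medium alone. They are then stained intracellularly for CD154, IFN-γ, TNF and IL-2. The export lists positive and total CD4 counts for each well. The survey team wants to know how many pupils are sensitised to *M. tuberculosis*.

Counting background-subtracted CD154 alone can greatly overstate sensitisation, because noise and non-specific activation survive subtraction.

1. Count CD4 cells making IFN-γ, TNF or IL-2, since these track sensitisation better.
2. Compare each pupil's stimulated and unstimulated counts using MIMOSA, a Bayesian mixture model, to allow for counting noise.
3. Require a false discovery rate of at most 0.01 and at least three times background, because small rises can be significant.
4. Check that the readout separates local donors with positive and negative interferon-gamma release assays, since CD154 findings vary between laboratories.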